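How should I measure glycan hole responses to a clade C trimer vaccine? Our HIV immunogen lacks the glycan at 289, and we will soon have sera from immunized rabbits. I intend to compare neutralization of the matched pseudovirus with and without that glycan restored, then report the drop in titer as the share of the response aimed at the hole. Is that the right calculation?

Position 289 lies beside C3/V4. In BG505, the 289 knock-in stops some guinea pig C3/V4 antibodies too. Whether that extends to your strain or to rabbits is unknown, so check.

Test each applicable knock-in (241, 289, 465) separately, alongside your strain's counterparts of mutants at 339, 363, 392, 357–360 and 396. Hole antibodies should tolerate most of the latter changes. Judge the losses together, since in BG505 the 241, 465, 357–360 and 396 changes each affect multiple antibody classes. Report your drop as "289 knock-in sensitivity", and assign epitopes from the complete profile.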